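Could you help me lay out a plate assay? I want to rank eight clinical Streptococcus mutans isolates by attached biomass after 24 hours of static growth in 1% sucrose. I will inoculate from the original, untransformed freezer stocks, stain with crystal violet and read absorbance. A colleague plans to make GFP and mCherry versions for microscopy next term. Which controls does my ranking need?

Medium blanks and independent replicates will cover it. Extra strain checks matter when fluorescent derivatives stand in for isolates, because an S. mutans isolate in static sucrose culture can form a lawn with a GFP construct and aggregates with an mCherry construct. Your wells will contain cells that were never transformed, so there is no labeling effect to look for and no reporter to swap.

Start three independent cultures of each isolate and adjust them to the same density. Put all eight isolates on every plate, in several wells each, and vary their positions between runs. Include uninoculated sucrose medium as the blank.

At 24 hours, rinse all wells equally gently, stain with 0.1% crystal violet for 15 minutes, wash and dry. Dissolve the bound dye in 30% acetic acid and read near 570 nm, diluting anything beyond the reader's linear range.

Subtract the blanks and average the wells belonging to each culture. Then rank the isolates by their means, showing the variation among independent cultures.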